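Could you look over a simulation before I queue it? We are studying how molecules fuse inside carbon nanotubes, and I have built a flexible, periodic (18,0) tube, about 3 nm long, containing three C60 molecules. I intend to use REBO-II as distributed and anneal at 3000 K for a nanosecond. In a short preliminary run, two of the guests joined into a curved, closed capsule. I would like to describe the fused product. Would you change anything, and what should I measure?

The usual approach is to anneal with the standard potential, and its weakness appears when hydrocarbons are supposed to fuse into ribbons. Their hydrogen stays bound and obstructs fusion. In that case one softens the C–H bond slightly, to about 3.8 eV, while preserving enough edge hydrogen to prevent curling.

Your guests are C60, so the cell contains no hydrogen. Changing a C–H parameter would have no effect on any force. The capsule is also no cause for concern, since fullerenes heated inside nanotubes are known to merge into capsules and inner tubes. Go ahead with the potential as distributed.

1. Keep the flexible, periodic host. Include Lennard-Jones interactions between wall and guest carbons, using ε = 0.00284 eV and σ = 3.4 Å, because REBO-II alone lacks that longer-range attraction. Minimize the starting geometry to relieve close contacts.

2. Use NVT dynamics with a time step of 0.1 fs and thermostat damping of 0.01 ps. Warm the system at 100 K/ps and stop at 3000 K, as higher temperatures endanger the wall.

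3. Hold for your planned nanosecond, saving frames regularly, and minimize the last one. Confirm that the host is intact.

4. Follow the size of the largest bonded guest cluster and count its pentagons, hexagons and heptagons. Measure its radius along the tube axis, which will distinguish cages joined by a narrow neck from a smooth capsule. Flatness is not a goal for this product.

5. Repeat with different starting orientations and velocities to see which features recur. If necks remain, extend the hold, since a nanosecond may capture only part of the coalescence.

Report curved, closed carbon as the outcome of this model under these conditions. Avoid converting the fusion times into laboratory rates, because your anneal is far hotter and shorter than a furnace treatment.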